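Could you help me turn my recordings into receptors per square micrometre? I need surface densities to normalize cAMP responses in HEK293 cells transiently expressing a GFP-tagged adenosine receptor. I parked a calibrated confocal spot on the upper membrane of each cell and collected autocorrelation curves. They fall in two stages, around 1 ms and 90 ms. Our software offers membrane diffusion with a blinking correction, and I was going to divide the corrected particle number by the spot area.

That would probably overestimate surface density. Your focus is about 2 µm deep, so receptor on intracellular membranes can produce the 1 ms decay, even without free GFP. Separate that pool before counting.

1. Fit G(τ) = (1/N)·P·[(1 − f)·M + f·C] + G∞. The membrane term is M = 1/(1 + τ/τslow), the intracellular term is C = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))], and photophysics is P = 1 − T + T·exp(−τ/τT). Fix the focal aspect ratio s by calibration, and start τT at 5–10 µs, keeping it far below τfast.
2. Before trusting the fit, double the pinhole diameter on a few cells. A longer τfast supports diffusion. If it stays put, your blinking treatment was appropriate.
3. Once diffusion is confirmed, calculate apparent surface density as (1 − f)·N/(πw₀²), where w₀ is the lateral focal radius, and normalize cAMP to that.

This conversion assumes that particles in both pools are equally bright. If you can, cross-check it with a membrane-impermeant label.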